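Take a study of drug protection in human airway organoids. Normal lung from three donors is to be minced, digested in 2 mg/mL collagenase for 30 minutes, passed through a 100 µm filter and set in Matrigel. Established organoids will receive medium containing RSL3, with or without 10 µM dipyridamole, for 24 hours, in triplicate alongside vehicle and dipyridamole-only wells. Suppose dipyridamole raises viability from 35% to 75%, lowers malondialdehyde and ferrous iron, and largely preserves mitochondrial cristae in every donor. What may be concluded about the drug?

I'll start with what one of these epithelial cells goes through. It is cut out, digested and filtered, all of which causes oxidative stress, and I wonder whether that injury could carry into the assay. But it then divides for days to weeks to form an established organoid. By dosing time the isolation stress is long past, and the vehicle wells share the same history.

Now the medium changes. RSL3 and dipyridamole are both small enough to diffuse through Matrigel early in a 24-hour exposure. RSL3 disables GPX4, lipid peroxides accumulate over hours with the help of iron, and membranes begin to fail. Could antioxidants in the organoid medium keep the cell out of that state? They might shift the dose required, but viability falls to 35%, so the challenge clearly works, and the same medium surrounds the protected cells.

At measurement, I ask whether the cell is really alive or just reads that way. Dipyridamole is fluorescent and alters nucleoside transport, so it could affect an optical or metabolic readout. However, an artefact large enough to supply 40 percentage points should show in the dipyridamole-only wells, and it would not preserve cristae in electron micrographs. Lower malondialdehyde and ferrous iron also fit a cell that has been spared ferroptotic damage. I can't see one plausible interference producing all of these results in every donor.

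I would conclude that 10 µM dipyridamole, given together with RSL3, substantially protects these human airway organoids, preventing about 60% of the viability loss, in a pattern that supports inhibition of ferroptosis. The experiment leaves the molecular route open, since radical trapping or altered iron handling could each contribute, and it does not test reversal of established injury or benefit in patients. The finding of protection in this model stands.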